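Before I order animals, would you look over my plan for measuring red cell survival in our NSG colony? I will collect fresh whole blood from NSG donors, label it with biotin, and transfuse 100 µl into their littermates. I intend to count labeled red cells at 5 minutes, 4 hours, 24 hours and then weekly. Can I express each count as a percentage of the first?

Yes, you can. A 5-minute reference misleads when human cells go into NSG mice, because some are already sequestered, and with leukocyte-enriched whole blood their apparent return lifts later values above 100%. Your cells are fresh and come from littermates, so that cross-species loss does not apply.

For each recipient, divide the labeled fraction of red cells at every bleed by the fraction at 5 minutes and multiply by 100. Expect little change during the first day, followed by a gradual decline over weeks, and read that decline as ordinary survival.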